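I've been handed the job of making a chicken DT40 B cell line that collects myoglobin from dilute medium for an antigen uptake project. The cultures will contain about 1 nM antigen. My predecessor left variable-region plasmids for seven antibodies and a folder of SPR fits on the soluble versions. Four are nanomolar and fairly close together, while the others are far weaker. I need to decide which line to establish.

An affinity measured on soluble antibody need not carry over to the same binding site in a B cell membrane. Myoglobin being monomeric doesn't protect me, and neither does equal expression. The folder tells me which clones are probably poor, but it can't settle the order of the best four.

So I need all the candidates on cells, along with an irrelevant receptor, in DT40 lacking its own immunoglobulin. I'll stain receptors with a Fab and keep one tight intensity gate.

First I'll titrate singly biotinylated myoglobin from below 1 nM until binding plateaus. Then I'll repeat with plain myoglobin and a noncompeting detection antibody, keeping the washes brief and on a timer. After subtracting background, the signal at 1 nM divided by the plateau will be my deciding number.

For support, I'll flood labeled cells with unlabeled myoglobin, fit an exponential decay above background, and convert the rate to a half-life with 0.693/koff.

The evidence for rank changes is slight and concerns insulin, so the two orders may well agree here. If they don't, I'll establish the line that wins on cells.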